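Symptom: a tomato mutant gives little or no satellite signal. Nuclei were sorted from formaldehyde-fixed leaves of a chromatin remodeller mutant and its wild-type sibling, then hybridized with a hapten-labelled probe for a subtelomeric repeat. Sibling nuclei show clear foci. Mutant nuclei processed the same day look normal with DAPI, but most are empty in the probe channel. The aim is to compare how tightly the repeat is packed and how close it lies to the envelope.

Suspect the formaldehyde concentration first. Fixation can suppress hybridization signal in one genotype while sparing another, even at a high-copy target. Blank nuclei therefore do not establish that the repeat is lost or dispersed, and the few bright ones may be unrepresentative. Crosslinking might limit denaturation or probe access, although this has not been tested.

1. Fix fresh leaves of both genotypes at 0.1%, 0.3% and 1%, adding your current concentration if it differs. Hold temperature and time constant, starting with 30 minutes under vacuum. Never tune the protocol on the sibling alone.
2. To prepare these, multiply final volume by target concentration and divide by stock concentration. With 16% stock, 32 mL batches need 200 µL, 600 µL and 2 mL, respectively.
3. Hybridize all samples together and divide the number of intact nuclei with signal by the total number of intact nuclei. Accept weak, spread-out signal above background. Select one concentration at which both genotypes have sound DAPI outlines and similarly high detection.
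4. Should the mutant remain empty, probe its root tip chromosome spreads, fixed in 3:1 ethanol and acetic acid. Labelling there shows that the satellite is present and implicates the preparation, so go lower in formaldehyde.
5. Make sure the lightly fixed sibling retains its familiar pattern. Mutant nuclei could still be damaged, so measure nuclear size and shape in both genotypes before and after hybridization.
6. Quantify signal volume and distance to the edge using only samples fixed the same way. Give each genotype's detection rate with those measurements.

The basis for 0.1% is narrow and qualitative, being one antibody-detected repeat in Marchantia. Let your series set the value for tomato. Directly labelled oligos may withstand more fixation, and there is no reason to alter a working protein immunostaining protocol.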